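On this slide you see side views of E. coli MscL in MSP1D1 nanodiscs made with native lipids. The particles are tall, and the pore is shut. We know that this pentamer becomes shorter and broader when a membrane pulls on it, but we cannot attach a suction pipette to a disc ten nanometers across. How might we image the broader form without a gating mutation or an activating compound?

Your first instinct is probably to match the shorter protein with a short lipid, assembled near its melting point. In discs, however, both DMPC and DOPC leave MscL shut. Expansion comes with DSPC, a long, saturated lipid melting around 55 °C. Perhaps too few lipids get in, and they stretch to fill the scaffold. That explanation is unproven, and other channels may behave differently.

Dissolve DSPC in 20 mM cholate with 0.05% DDM. Combine His-tagged channel, untagged scaffold and lipid at a 1:1:80 molar ratio for 40 minutes at room temperature. Resist heating or adding lipid for yield, since either could conceivably relieve the tension. Add detergent-adsorbing beads overnight at 4 °C, then purify on nickel resin.

Before you book the microscope, measure distances between spin labels on a moving helix by DEER. You want a repeatable departure from the closed model, beyond anything your native-lipid discs show. Then collect plenty of movies and classify initially without symmetry. Expect to place helices only, and call the flattened particles expanded, because their pores fall well short of fully open.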